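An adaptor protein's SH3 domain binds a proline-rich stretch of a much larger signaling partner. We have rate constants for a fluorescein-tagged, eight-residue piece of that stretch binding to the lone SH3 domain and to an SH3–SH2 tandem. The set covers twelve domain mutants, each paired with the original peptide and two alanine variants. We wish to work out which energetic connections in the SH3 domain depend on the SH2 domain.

Each Kd = koff/kon, taken from a single conformation's phases, gives a binding free energy RT ln Kd. Relative to wild type (w), the protein mutation costs RT ln(Kp/Kw), the ligand mutation RT ln(Kl/Kw), and both together RT ln(Kpl/Kw). The separate costs minus the joint cost give

C = RT ln[(Kp × Kl)/(Kw × Kpl)],

which is negative for more-than-additive weakening.

Now let truncation and labeling contribute an energy to each of the four complexes. Any nonadditive part of those contributions survives in C. It need not match between constructs, so it can also survive in D = C(tandem) − C(lone). Wild-type affinity checks only one of the four terms, and a second alanine variant shares the same truncation and dye. Neither can show that a large distal coupling would survive lengthening.

We must therefore measure D again, using identical mutations and a peptide extended with native sequence. If D persists beyond propagated error, it supports an SH2 effect across both ligands. If the maps converge, the difference was specific to the tagged eight-residue complex.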